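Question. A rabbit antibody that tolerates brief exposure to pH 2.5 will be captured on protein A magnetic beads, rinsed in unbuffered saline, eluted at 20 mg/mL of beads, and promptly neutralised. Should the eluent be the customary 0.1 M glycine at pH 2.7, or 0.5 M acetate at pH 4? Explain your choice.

Model answer. Denaturation need not decide the matter, given the antibody's acid tolerance.

A dense suspension in a fixed volume does recall a difficulty with adsorbents whose abundant small ligands must become charged to repel protein. On concentrated 4-mercaptoethylpyridine particles, weak acetate can leave most antibody bound, and 0.5 M can outperform further acidification, at some expense in purity. This probably reflects buffering or salt effects. Laboratories report mixed outcomes, so users of those particles should check it.

These beads have no such ligand layer to charge. Protein A holds IgG at a specific protein interface, which pH 2.7 disrupts, and the saline rinse leaves no buffer to oppose the acid. Use the customary glycine and neutralise as planned.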